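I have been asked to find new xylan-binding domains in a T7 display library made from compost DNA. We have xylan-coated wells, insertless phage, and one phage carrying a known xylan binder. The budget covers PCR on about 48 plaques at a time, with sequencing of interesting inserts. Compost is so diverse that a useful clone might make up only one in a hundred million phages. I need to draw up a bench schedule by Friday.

Most people would pan three times and pick plaques, stopping there to keep the pool diverse. But net enrichment on glycan-coated wells may be only 10- to 15-fold per round, even with multivalent display and sugar elution. My clone would reach about one in 30,000 at the higher rate, and 48 plaques would almost certainly miss it.

The number of rounds therefore matters most. I need n = log(target odds / starting odds) / log(E), where odds are f/(1−f) for clone fraction f, and E is enrichment per round, including amplification. Going from 10⁻⁸ to 10% takes six or seven rounds, so I will schedule eight.

1. That range for E rests on thin evidence. I will measure my own by diluting our known binder into insertless phage at several ratios, down to 10⁻⁸, and following it by plaque PCR.

2. I will start with about 3,000 copies per library clone, binding overnight at 4°C in round one and for two hours at 37°C afterward.

3. I will switch between 3% BSA and 5% skim milk every two rounds to discourage blocker binders.

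4. After binding, I will wash six times with Tween-containing buffer and three times without, then elute with competing sugar for an hour at 37°C.

5. I will titer a little of each eluate, amplify the rest, and archive every round.

6. I will watch for recurring insert sizes and confirm them by sequencing. Titer alone cannot show success, and early blanks cannot show failure.

7. I will test purified proteins in a multivalent assay, such as a glycan array. Binding may be weak or absent, and the eluting sugar does not reliably predict specificity.

I may finish with only a few sequences, mostly from abundant organisms, and extra rounds will not save a clone that competitors outpace. If my measured E is higher, I can shorten the schedule.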